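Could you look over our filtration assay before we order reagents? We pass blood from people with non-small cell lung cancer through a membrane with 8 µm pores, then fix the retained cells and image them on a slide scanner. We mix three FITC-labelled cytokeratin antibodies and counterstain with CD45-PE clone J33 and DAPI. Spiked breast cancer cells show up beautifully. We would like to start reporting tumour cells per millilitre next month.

Change the stain before you start. Some lung tumour cells contain far less cytokeratin than your breast control, and a direct cocktail can overlook roughly 90% of those despite broad isoform coverage. Catching them on a membrane makes them no brighter.

Order unlabelled mouse IgG1 primaries and an IgG1-specific secondary, several molecules of which will bind each primary. Replace J33, also IgG1, with IgG2a clone 5B1 to keep leukocytes out of the green channel.

Permeabilise the fixed membranes and block Fc receptors. Give them 30 minutes in CK3-6H5, AE1 and AE3, beginning at 5 µg/mL, then 20 minutes in Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), 5B1-PE (about 1:11) and DAPI (0.5 µg/mL). Follow each incubation with three washes. Score green, nucleated cells lacking CD45.

Adjust the scanner using a faint lung line, donor-only filters and filters without cytokeratin primaries. The gain on your membranes is untested, so measure recovery from replicate spikes of that line. Cells that slip through the pores or lack cytokeratin will still escape you.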